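Does a control destroy only what it claims to? Scrambling connection strengths in a simulated neural network is supposed to erase just the learned wiring. It probably unsettles activity too, by leaving busy neurons under-inhibited. A random network with matched overall inhibition can recover nearly all the benefit of training.

I find the same pattern in yeast's origin recognition complex, which marks where DNA copying starts. A mutant chosen to stop ATP hydrolysis also binds DNA poorly in stringent assays, inflating the apparent role of hydrolysis. Both tools break two things under one label.

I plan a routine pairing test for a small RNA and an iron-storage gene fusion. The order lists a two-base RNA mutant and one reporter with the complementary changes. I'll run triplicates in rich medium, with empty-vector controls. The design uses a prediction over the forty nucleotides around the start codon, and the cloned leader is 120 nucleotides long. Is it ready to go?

It isn't quite ready. My mutant is labelled as breaking one duplex, but most of the leader is unexamined. Any second duplex would be my equivalent of the lost DNA binding. If repression needs it too, my repair will fail and I'll reject real pairing.

The same bases can pair at two sites, so I'll first scan the whole leader and early coding region against the surrounding 10–15 bases, allowing wobble and masking the top hit. If nothing appears, the order stands. If a second match does, I'll add reporters compensated there and at both sites, and test all with empty vector and both RNAs before judging either site.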